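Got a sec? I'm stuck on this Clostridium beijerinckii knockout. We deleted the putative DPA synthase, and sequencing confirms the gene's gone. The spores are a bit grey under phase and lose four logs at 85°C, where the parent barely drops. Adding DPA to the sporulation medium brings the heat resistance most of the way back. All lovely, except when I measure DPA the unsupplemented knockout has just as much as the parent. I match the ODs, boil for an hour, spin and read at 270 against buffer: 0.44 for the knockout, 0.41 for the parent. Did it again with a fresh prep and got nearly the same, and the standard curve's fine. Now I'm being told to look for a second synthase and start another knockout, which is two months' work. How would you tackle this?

I'd hold off on the second knockout, because your mutant probably does lack DPA and the assay is misleading you. Grey, heat-sensitive spores rescued by added DPA are just what you'd expect from losing the synthase. A270 also picks up nucleic acids, protein and medium components, and DPA-less spores can carry enough background to supply your 0.44 even without boiling. A buffer blank, repeat prep or clean standard curve wouldn't expose that.

To check whether that's happening in your strain, split each prep, boil half and hold half at 37°C for the hour, then spin and compare. The parent should rise on boiling. If the knockout starts high and barely changes, suspect background, though leaked DPA could look the same. You can also scan your existing extracts from 240 to 320 nm with about 1 mM calcium added. Calcium DPA has a distinctive peak near 270 and a second feature near 278, whereas nucleic acid gives a smooth hump near 260.

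Then measure DPA with terbium. Wash the parent, knockout and supplemented knockout five times in cold water, check their purity under phase, and match them by chamber counts, since grey spores scatter less and matching ODs loads more of them. Use about three preps of each, all with their own unboiled controls, because background varies. Boil in screw caps, spin, and read a couple of dilutions in 50 µM terbium chloride and sodium acetate at pH 5.6, exciting near 275 nm and reading at 545 nm. Avoid phosphate and EDTA, and spike some knockout extract with DPA to show that a low reading isn't quenching. If the spike is recovered, trust terbium over A270. After boiling, I'd expect the parent high, the knockout near background and the supplemented spores substantially restored. Substantial terbium signal without boiling suggests leakage or premature germination. Without a fluorimeter, send the extracts for HPLC or LC-MS.

If the knockout really does contain DPA, confirm that by LC-MS and complement the deletion to check for effects on neighbouring genes. Only then would I pursue another route, starting with EtfA, which is implicated in DPA formation in C. perfringens. A few days of checks should be easy to sell against two months of cloning.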